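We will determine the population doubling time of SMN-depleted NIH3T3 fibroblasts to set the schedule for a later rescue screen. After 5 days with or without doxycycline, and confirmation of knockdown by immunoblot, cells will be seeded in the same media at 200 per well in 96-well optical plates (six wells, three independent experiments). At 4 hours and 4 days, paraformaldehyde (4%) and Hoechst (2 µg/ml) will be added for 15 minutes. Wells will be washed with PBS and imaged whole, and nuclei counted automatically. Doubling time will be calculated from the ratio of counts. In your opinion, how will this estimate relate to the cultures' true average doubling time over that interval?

The readout responds to discrete, DNA-stained objects that remain attached after washing. Because objects are counted, differences in brightness or cell size matter little, and any constant fractional loss cancels in the ratio.

Crowding could merge neighbouring nuclei at day 4 and lengthen the apparent doubling time. However, a doubling time of roughly 20 to 24 hours would turn 200 cells into about 3,000 to 5,000, whereas a confluent well holds tens of thousands. Local colonies will form, but NIH3T3 cells spread flat and their nuclei generally remain separable. Even a 10% undercount would remove only 0.15 of about four doublings, an error near 4%. Depleted cultures would be sparser still.

Debris or fragmented nuclei could add counts, while incomplete attachment at 4 hours could lower the baseline. These fibroblasts normally attach well within that time, fixation precedes washing, and size filtering excludes most fragments. If depletion had no effect on growth, both groups would reach similar densities with similar counting errors, so crowding would not create a difference. If there were no growth at all, the ratio would stay near one.

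The estimate should therefore closely match the true average population doubling time, probably within roughly 5 to 10%. It should be calculated as the elapsed time (92 hours if fixation is at 4 and 96 hours) divided by the base-2 logarithm of the count ratio. This measures net growth, including any death or arrest, and is suitable for scheduling a screen under similar conditions.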